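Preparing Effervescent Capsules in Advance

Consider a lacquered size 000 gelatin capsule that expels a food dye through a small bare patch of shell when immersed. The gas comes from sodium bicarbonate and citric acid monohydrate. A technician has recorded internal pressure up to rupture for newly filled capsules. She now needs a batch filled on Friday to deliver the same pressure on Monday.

She should dry the surrounding air and leave the acid hydrated. Drying the acid is tempting, but lacquer admits little water, so the water in the crystals helps drive gas production. Meanwhile, the wet outlet appears to lose strength steadily. A slower capsule therefore ruptures a weaker outlet, and dried acid can cost more than half the burst pressure.

Use about 420 mg of powder, with 1.2 parts bicarbonate to one part monohydrate by mass. Mix, fill and close at 15–19% relative humidity, securing the seam with UV-curing glue. Heat-seal the capsules into foil pouches in that atmosphere. Keep them at room temperature without desiccant, since both cold and desiccant embrittle gelatin. Expect similar pressure for about three days, with later firing.

If constant timing makes dried acid necessary, keep the dry air, protect the body and outlet with an enteric coat, and use water-permeable polyurethane beside the powder. Allow 30 minutes in simulated gastric fluid before transfer to intestinal fluid.

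The evidence is limited, so compare traces from at least five fresh and five stored capsules.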